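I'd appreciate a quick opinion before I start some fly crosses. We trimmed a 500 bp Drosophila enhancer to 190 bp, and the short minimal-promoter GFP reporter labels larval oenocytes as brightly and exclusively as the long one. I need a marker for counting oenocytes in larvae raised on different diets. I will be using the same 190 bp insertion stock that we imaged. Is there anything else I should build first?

You can go ahead with that stock. Trimming misleads when a working core is taken as proof that the flanks can be changed within the full enhancer, since a core that works alone may be silent between substituted flanks. You will use the very insertion you tested, so its spacing and junctions stay the same, and your counts rest on no claim about the missing DNA.

Set up the crosses, include your standard diet as a control, and count cells in stage-matched larvae. Describe the fragment as sufficient for oenocyte labeling in this reporter.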